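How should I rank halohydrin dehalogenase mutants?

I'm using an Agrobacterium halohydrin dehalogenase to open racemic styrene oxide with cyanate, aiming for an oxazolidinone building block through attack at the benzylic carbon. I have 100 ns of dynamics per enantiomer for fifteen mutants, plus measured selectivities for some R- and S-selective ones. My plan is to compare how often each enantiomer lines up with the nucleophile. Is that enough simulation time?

More time is unlikely to help. You are counting near-attack conformations at a carbon bearing a phenyl ring, where even converged ratios can be uninformative about which enantiomer wins. The ring's orbital alignment and its worst collisions seem to matter only once the nucleophile gets closer than a force field allows.

Use a DFT cluster instead. Take 300–350 atoms covering epoxide, cyanate, catalytic residues and pocket walls, cap the cuts, and pin selected outer atoms. Optimize the reactant complex and ring-opening transition state for each enantiomer with B3LYP-D3(BJ)/6-31G(d,p). Compute zero-point and SMD corrections (dielectric 4) there and add them to 6-311+G(2d,2p) energies.

Your initial product ee is about tanh(ΔΔE/2RT), where ΔΔE is the unwanted transition state's energy minus the wanted one's. Go for big positive values, provided the barrier stays manageable.

Start with your measured mutants, since this has only limited backing, from a different enzyme. If it gets both preferences right, move on to the rest, treating differences smaller than your errors as unresolved.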